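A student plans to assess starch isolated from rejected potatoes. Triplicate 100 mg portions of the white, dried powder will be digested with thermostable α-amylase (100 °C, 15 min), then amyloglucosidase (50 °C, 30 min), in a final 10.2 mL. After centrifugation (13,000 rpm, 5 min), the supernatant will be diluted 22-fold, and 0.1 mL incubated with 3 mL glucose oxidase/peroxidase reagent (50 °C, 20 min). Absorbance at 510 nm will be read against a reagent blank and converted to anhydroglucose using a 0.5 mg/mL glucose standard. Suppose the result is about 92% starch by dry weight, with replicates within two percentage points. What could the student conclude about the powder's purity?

The procedure has no DMSO or alkali pretreatment, which is noticeable because raw potato starch resists amylase and might therefore be underestimated. That resistance, however, depends on intact granules. Potato starch gelatinises at roughly 60–70 °C, so 15 minutes at 100 °C with thermostable α-amylase disrupts the granules and cuts the chains before they can reassociate. Pretreatment matters mainly for high-amylose or retrograded starches, and ordinary isolated potato starch should digest essentially completely here.

The quantities also suit the measurement. About 92 mg of starch releases 102 mg of glucose, giving 10 mg/mL in the digest and about 0.46 mg/mL after dilution. This is close to the 0.5 mg/mL standard, so the single-point calibration involves little extrapolation. Converting to anhydroglucose, using the factor 162/180, corrects for the water added during hydrolysis. The assay also counts free glucose, but little should remain in starch recovered as an insoluble sediment from water.

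The student can conclude that the powder is about 92% starch on a dry basis, or roughly 920 mg per gram, with good repeatability. The isolation has therefore yielded a fairly pure starch, although somewhat less pure than refined commercial potato starch, which is typically in the high nineties. The remaining 8% or so is not identified by this assay, but would plausibly consist of cell-wall fibre with smaller amounts of protein and minerals.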